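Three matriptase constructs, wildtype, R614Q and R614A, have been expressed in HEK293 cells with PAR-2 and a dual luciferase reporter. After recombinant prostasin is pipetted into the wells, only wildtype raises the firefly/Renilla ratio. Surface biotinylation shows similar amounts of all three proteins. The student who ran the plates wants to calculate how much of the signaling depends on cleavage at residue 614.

Repeat the experiment with cotransfected, full-length, active prostasin and constant HAI-1 before calculating anything. The reason follows from what each well measures.

Write the signal above background as E × f(v, p), where E is surface abundance and f is signaling per molecule for variant v with prostasin format p. Matching abundance cancels E, leaving:

mutant/wildtype = f(mutant, p)/f(wildtype, p).

The format would cancel only if it affected both variants proportionally, and it does not. For R614Q, expect a quotient near zero with soluble prostasin and near one with anchored prostasin. Zero therefore cannot establish a need for cleavage, however well wildtype responds.

Transfect 100 ng each of prostasin, matriptase, HAI-1 and PAR-2 plasmids, 50 ng of serum response element reporter and 20 ng of Renilla per well of a 24-well plate. Divide each firefly/Renilla ratio by its prostasin-matched, no-matriptase ratio. Score R614A once R614Q responds and the inactive controls, S805A matriptase and S238A prostasin, stay near background.

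Anchorage is only the probable explanation, because p also includes dose and exposure time.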